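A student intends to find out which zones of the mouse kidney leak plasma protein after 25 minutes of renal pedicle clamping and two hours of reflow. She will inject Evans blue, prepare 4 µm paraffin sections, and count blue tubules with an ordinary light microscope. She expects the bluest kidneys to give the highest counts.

A kidney can be dark blue while its thin fixed sections show almost no leaked dye by brightfield. This is known in Sprague Dawley rats after 45 minutes of warm arterial clamping and an hour of reperfusion.

**1. What might her counts miss?**

They might miss widespread tubular albumin. Her species and timing differ, so the rat effect is a reason to check before interpreting a low count.

**2. How should she check?**

She should cut three adjacent sections from both a blue kidney and its unclamped partner. One stays unstained, one is immunostained for albumin after peroxidase quenching, and one goes through without primary antibody. Dye counts are trustworthy only if they match the specific albumin staining.

**3. Which readout should she plan around?**

Immunostaining is workable in the rat, though not shown to be superior on matched sections. She should start with the percentage of tubules per zone having brown lumens or diffusely brown cytoplasm, ignore vessels and small absorption droplets, and reserve the dye for gross leak and blood entry.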